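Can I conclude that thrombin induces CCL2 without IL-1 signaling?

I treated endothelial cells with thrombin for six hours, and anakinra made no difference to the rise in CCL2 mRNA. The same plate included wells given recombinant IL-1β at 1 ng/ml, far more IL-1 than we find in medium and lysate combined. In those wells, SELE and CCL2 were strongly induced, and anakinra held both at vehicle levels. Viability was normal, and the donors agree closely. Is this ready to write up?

What settles this is that anakinra held CCL2 itself at baseline in your IL-1β wells. A negative result can mislead when blockade is checked only on another transcript, because a more sensitive gene may stay fully induced by the little signaling that remains. Had you measured only SELE, that question would be open. You have shown blockade of your actual endpoint, against a challenge exceeding the plausible endogenous exposure. Go ahead and report that the data support CCL2 induction by thrombin independently of the IL-1 receptor under these conditions.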